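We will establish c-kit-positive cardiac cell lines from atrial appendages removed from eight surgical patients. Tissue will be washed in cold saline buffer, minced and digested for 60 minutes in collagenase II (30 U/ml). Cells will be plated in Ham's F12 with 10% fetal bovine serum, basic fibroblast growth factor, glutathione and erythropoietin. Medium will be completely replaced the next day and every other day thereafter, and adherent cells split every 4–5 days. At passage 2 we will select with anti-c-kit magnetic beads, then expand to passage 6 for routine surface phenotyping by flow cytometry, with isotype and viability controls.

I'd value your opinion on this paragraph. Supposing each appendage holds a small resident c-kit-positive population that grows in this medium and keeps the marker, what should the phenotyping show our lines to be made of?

This method selects cells in two ways. Culture first favours cells that attach to plastic and keep dividing in serum and fibroblast growth factor. The beads then enrich those carrying c-kit, and four further passages amplify whichever selected cells proliferate.

Because haematopoietic progenitors and tissue mast cells also carry c-kit, it is reasonable to ask whether they could end up in the lines. They would have to stay attached through repeated medium changes and splits, then keep pace with the resident cells. Haematopoietic progenitors are very rare in blood to begin with and are largely non-adherent, so washing and feeding remove most of them. Mast cells divide little and depend on stem cell factor, which is not added. Erythropoietin alone will not sustain either population. Any stragglers captured at passage 2 would be heavily diluted by passage 6, so blood contamination should not materially affect the result.

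On your assumption, the lines should consist predominantly of adherent, c-kit-positive cells descended from the resident cardiac population. Expect a clear c-kit shift above the isotype control among viable cells, with CD45 and blood lineage markers at or near background and little or no CD34. If your panel includes stromal markers, the cells will probably express CD29, CD73 and CD105, with CD90 varying among patients. The protocol is suitable for establishing these lines, and the appropriate description would be non-haematopoietic, c-kit-positive cardiac cells.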